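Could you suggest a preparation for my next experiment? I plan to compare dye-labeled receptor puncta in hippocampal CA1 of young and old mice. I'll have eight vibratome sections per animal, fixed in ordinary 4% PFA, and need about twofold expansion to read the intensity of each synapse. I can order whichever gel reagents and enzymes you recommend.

Above all, run this whole recipe on a spare section from each age, with no protease or hot SDS, imaging before and after. It expands fixed mouse brain about twofold without visible cracks, so the customary digestion is needless work. Results differ between labs, however, and in another formulation undigested brain typically cracks or deforms in water.

Anchor with acryloyl-X (0.033 mg/ml in PBS, 1 hour). Shake for 30 minutes on ice in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). Set the gels in chambers for 1 hour at 37°C, trim, and wash in pure water three times, an hour each. Image them flat under a coverslip.

Look for cracks, and check that CA1 landmarks have moved apart evenly. Damage means holding the cohort while you review recipe, fixation and thickness and pilot any change. If both spares are intact, about doubled throughout and bright enough to measure, process everything this way and leave enzymes off your order.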